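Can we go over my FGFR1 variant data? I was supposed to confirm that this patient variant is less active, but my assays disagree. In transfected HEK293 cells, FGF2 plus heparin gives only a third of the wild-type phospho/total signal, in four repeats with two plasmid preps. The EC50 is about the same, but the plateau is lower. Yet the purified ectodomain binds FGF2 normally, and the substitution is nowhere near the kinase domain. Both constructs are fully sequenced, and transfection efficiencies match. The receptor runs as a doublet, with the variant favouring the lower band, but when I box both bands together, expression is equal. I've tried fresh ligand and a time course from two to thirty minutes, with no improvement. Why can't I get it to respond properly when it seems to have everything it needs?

Your variant probably isn't reaching the cell surface efficiently. The lower band is usually immature, ER-type FGFR1, and the upper is the mature form. Boxing them together counts receptor that FGF2 can't reach. Fewer working surface receptors would give exactly your lower plateau with normal EC50 and binding, so your assays needn't disagree.

I'd check it in this order:

- Requantify your existing blots with the bands separate. If phospho signal per upper band approaches wild type, maturation explains most of the loss.
- Digest lysates with Endo H and PNGase F. The lower band should be Endo H sensitive and the upper largely resistant, while PNGase F should collapse them together.
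- Measure surface receptor by biotinylation or live-cell flow cytometry. Use parallel unstimulated dishes, since FGF2 drives internalisation. About a third of wild type would account for your result, assuming phosphorylation scales with the surface pool. Report phosphorylation both overall and per surface receptor, to help separate fewer accessible receptors from weaker activation of each.

If surface levels are normal, the next candidate is faulty dimerisation or heparin-dependent complex assembly, which simple FGF2 binding would miss. Test that by crosslinking after stimulation.

You could also grow the cells at 30°C for 24 hours, alongside wild type. Recovery of the upper band and signalling would support a folding defect, although not every variant is rescued. Either way, you have reproducible evidence of partial loss of function in these cells, so you can stop optimising the stimulation.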